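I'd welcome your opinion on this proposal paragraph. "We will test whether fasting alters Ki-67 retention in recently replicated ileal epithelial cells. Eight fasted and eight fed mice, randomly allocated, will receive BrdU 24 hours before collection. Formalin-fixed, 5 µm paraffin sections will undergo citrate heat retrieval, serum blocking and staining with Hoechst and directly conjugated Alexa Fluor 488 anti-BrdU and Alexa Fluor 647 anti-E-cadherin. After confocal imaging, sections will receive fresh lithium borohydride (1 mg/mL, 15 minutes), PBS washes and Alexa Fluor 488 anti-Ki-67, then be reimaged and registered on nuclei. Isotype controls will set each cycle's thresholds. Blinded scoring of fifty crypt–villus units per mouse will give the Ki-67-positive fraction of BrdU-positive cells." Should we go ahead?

Both BrdU and Ki-67 are nuclear and will be read in the same channel, so my first concern is carryover. Any surviving BrdU fluorescence would look like Ki-67 in exactly the cells being scored, and isotype controls would not reveal it. Borohydride inactivation depends on the dye being readily reduced, which is not true of every fluorophore. Alexa Fluor 488 and 647 are both susceptible, however, and fresh reagent at 1 mg/mL for fifteen minutes should reach throughout a 5 µm section. Labelled cells that have moved onto the villus and stopped cycling should also go dark, making a gross failure noticeable.

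Next I wonder whether the antibody can reach BrdU, which is hidden in double-stranded DNA. There is no acid or nuclease step, but citrate heating generally exposes enough BrdU in formalin-fixed paraffin sections. It also suits Ki-67 and preserves Hoechst staining better than strong acid does. Hoechst survives borohydride, so the nuclei should remain usable for registration. Directly conjugated antibodies avoid both secondary antibody carryover and detection of the abundant endogenous immunoglobulin in mouse gut.

The ileum does bring autofluorescence from Paneth granules, red cells and luminal contents. These lie outside epithelial nuclei, though, and Hoechst with E-cadherin should let the scorers exclude them. Borohydride bubbles can lift tissue, but thin, well-adhered sections should tolerate one treatment, and any loss would be obvious on reimaging.

Finally, I consider the timing. The epithelium turns over in roughly three to five days, so most labelled cells should still be present at 24 hours, and one or two divisions should not erase their label. Fasting may change how many cells incorporate BrdU, but using BrdU-positive cells as the denominator matches the question being asked.

I would go ahead as planned. I am fairly confident that the risks of false double labelling and missed BrdU are low with these dyes and this retrieval.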